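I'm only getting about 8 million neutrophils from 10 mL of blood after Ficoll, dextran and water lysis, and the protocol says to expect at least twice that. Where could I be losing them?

My first bet is the Ficoll step. Neutrophils sit in a thin, pale layer directly on top of the red cells and are easily aspirated with the last of the Ficoll. Leave a few millimetres of liquid above the pellet and take everything below it forward. Use fresh blood and room temperature Ficoll, spinning at 400 g for 30 minutes with the brake off, since neutrophils in old or activated blood can end up with the PBMCs.

Next is the dextran, where waiting too long lets neutrophils settle with the red cells. Resuspend the pellet to about the original blood volume in saline, add an equal volume of 3% dextran 500, and stand it upright for 20 to 30 minutes. Collect all the upper layer as soon as the boundary is sharp. If it never sharpens, check the molecular weight, because dextran 40 or 70 won't work well.

The third suspect is lysis and washing, especially if you see stringy clumps. Loosen the pellet first, give it no more than 30 seconds in cold water, then immediately add an equal volume of 1.8% NaCl. Stop at two rounds, even if the pellet is slightly pink. Use polypropylene tubes and buffer without calcium or magnesium, and spin at about 300 g for 5 to 10 minutes.

To find the loss in one prep, get a differential on the starting blood, then count neutrophils in the PBMC layer, the dextran supernatant and the final suspension, multiplying by volume each time. Türk's solution helps while red cells remain. If you count on a peroxidase-based analyser such as the ADVIA 120, use its baso channel total and take the neutrophil fraction from a cytospin, since isolated neutrophils lose myeloperoxidase and some get read as monocytes. The starting count matters because a healthy donor at 2 million per mL only gives you 20 million, making 8 million a modest but believable recovery. Around half or better is a reasonable target.

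If recovery stays poor, try dextran before Ficoll, or use a magnetic negative selection kit for whole blood, which costs more but skips both the gradient and lysis.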